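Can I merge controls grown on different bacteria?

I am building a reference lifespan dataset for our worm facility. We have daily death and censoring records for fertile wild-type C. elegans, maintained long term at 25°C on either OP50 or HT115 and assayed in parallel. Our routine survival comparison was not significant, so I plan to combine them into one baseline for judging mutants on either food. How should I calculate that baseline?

**Best answer:** Your records combine deaths of young adults, which depend strongly on food at 25°C, with later deaths, which often do not. The curves can therefore separate and then meet or cross. If your routine test was logrank, it could have missed a mean difference of roughly 15%. A merged baseline could then make an ordinary mutant on HT115 look long-lived.

Keep a separate Kaplan-Meier baseline for each food, and reanalyze with the early-weighted Wilcoxon test:

`survdiff(Surv(day, dead) ~ food + strata(trial), data = controls, rho = 1)`

Present this as post hoc, alongside logrank, and prespecify it for a confirmatory run. The early pattern is documented from only one laboratory, so also plot −ln(1 − deaths/number at risk) by day on a log scale and see whether it recurs in your trials.

Then estimate the difference in mean lifespan with its confidence interval. Consider merging only if that interval excludes every difference that would matter for your mutants. A large logrank p-value or a hazard ratio near one gives no such assurance.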